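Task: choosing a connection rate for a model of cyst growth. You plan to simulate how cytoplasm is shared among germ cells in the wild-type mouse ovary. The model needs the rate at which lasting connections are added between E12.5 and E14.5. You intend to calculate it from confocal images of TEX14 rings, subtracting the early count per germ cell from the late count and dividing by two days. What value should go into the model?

Obtain a separate RacGAP ring count at each age before calculating any rate. Co-stain RacGAP, TEX14 and VASA, score only rings between germ cells, and divide each marker's total by the number of germ cells. Also record the fraction of RacGAP rings carrying TEX14.

That fraction is about half at E12.5 and about 90% at E14.5. Your planned subtraction will therefore give a positive rate even though RacGAP rings per germ cell do not increase. Accepting only double-positive rings has the same effect, and the simulation would treat the whole rise as added connections.

Do not simply substitute the RacGAP value. If RacGAP-only rings are young bridges, the TEX14 rise reflects maturation of existing links. If they are midbodies, the brief links between dividing cells, lasting connections could really be increasing. These possibilities remain unresolved, and the counting method has not been tested against a direct measure of connectivity.

Run the model once with each set of counts, present the runs as alternative scenarios, and base your conclusions on the predictions they share.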